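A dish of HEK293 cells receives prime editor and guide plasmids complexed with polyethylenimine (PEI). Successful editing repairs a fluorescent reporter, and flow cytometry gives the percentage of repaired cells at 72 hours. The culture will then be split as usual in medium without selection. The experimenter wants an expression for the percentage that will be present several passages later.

The detail that matters is PEI delivery with no selection afterward. Uptake is uneven, and the cells that receive the most reagent and DNA are the likeliest to be edited. They are probably also the likeliest to stall or die. Inheritance alone predicts a plateau, but you should expect a fall after about 72 hours, even for a harmless edit.

Start with N cells, a fraction p of them edited. Let unedited cells double g times while edited cells fall d doublings behind. Their numbers become (1 − p)N × 2^g and pN × 2^(g − d). Dividing edited cells by the total gives

f = p/[p + (1 − p)2^d].

One lost doubling thus takes 30% to about 18%. Once the cells recover, d stops increasing and f levels off. An early reading cannot supply d, and the evidence for the decline and its cause is thin, so measure it.

1. Read the fraction at 72 hours and every three days until it settles. Report retention as f/p, and compare constructs on matching days.
2. Sort positive and negative cells and let them recover. Mix positives 1:1 with negatives and, separately, with parental cells. Read every three days for twelve days. Steady mixtures beside a falling original culture implicate delivery.
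3. Check for silencing by growing cells with and without selection for a reporter-linked marker.
4. Reduce d with a gentler reagent, judged by late yield. Some loss will probably remain.
5. If necessary, integrate editor and guide using piggyBac, with P2A-linked puromycin resistance and continuous selection. Use the CAG promoter, since an integrated CMV editor can underperform transient delivery. If editing is low after a week, check editor expression before changing guides.
6. Before cloning, remove the transposon with excision-only transposase and thymidine kinase counterselection, and confirm removal by quantitative PCR.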